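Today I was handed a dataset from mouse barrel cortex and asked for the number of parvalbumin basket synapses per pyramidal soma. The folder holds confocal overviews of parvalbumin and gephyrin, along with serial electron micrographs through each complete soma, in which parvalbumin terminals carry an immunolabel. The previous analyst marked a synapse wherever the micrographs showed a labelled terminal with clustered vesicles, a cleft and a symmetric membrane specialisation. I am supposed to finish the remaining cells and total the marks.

My first question is what a contact had to show to get onto this list. If it needed a gephyrin punctum, I would worry, because a substantial minority of somatic inhibitory synapses in neocortex may show none, and small boutons are lost preferentially. The literature is divided on that, and anyone relying on such a rule should check it against ultrastructure.

Here the marks were made on the electron micrographs, from vesicles, cleft and membrane specialisation. Gephyrin played no part in selection, so a synapse with little of it had no extra test to fail. The same criteria exclude terminals that merely brush past the soma. I can keep the existing marks and continue in the same way.

I will follow every labelled terminal through consecutive sections, count each junction once, and note any damaged sections or weak parvalbumin labelling. I will also rescore a few finished cells blind to make sure our judgements agree. Then I will total the synapses for each soma and summarise them by animal.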